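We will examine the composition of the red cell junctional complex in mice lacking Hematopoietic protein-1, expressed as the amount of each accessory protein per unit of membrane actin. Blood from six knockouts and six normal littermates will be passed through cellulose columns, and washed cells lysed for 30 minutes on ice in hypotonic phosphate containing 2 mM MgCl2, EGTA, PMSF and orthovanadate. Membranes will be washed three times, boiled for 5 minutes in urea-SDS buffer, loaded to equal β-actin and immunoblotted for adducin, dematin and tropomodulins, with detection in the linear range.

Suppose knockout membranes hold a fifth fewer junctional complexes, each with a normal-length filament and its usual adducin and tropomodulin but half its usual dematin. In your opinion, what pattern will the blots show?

The prediction depends on what equal actin loading does to the numbers. Red cell membrane actin resides almost entirely in the short junctional filaments. With filament length unchanged, a knockout membrane has 0.8 times the normal actin, adducin and tropomodulin, and 0.8 × 0.5, or 0.4 times the normal dematin. Matching actin means loading 1.25 times as many knockout membranes. This cancels the loss of complexes, which is appropriate because the stated aim is composition per unit of actin.

One possible distortion is actin from outside the junctions, contributed by leukocytes, platelets or extra reticulocytes in the knockout. To lower all the ratios by even a fifth, it would have to make up a fifth of the knockout actin signal. Cellulose removes most leukocytes and platelets, and lysis followed by three washes removes soluble actin, so a contribution that large is unlikely.

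Another is selective loss of accessory proteins during hypotonic washing. However, cold lysis with 2 mM magnesium helps preserve the junctional filaments and their partners, while EGTA and PMSF limit proteolysis. Nothing given suggests a substantial loss confined to one genotype.

The blots should therefore show equal β-actin bands by design, adducin and tropomodulins at about 100% of littermate levels, and dematin at about 50%. This correctly reports a selective dematin deficit in each complex. The one-fifth reduction in complex number will not be visible, and measuring it would require normalisation to cell number.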